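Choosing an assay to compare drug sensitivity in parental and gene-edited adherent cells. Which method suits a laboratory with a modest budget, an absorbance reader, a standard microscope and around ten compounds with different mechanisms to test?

I'd use the sulforhodamine B (SRB) assay in 96-well plates. It's cheap, reads by absorbance, and measures cell protein, so it is less easily misled than MTT or MTS when a compound or gene edit alters metabolism. Fixed, dried plates also keep for weeks.

First find a seeding density that leaves each line subconfluent at the end, usually 1,000 to 5,000 cells per well. Seed in 100 µL, with both lines on the same plate and PBS in the outer wells. The next day, add eight threefold dilutions in triplicate, with vehicle controls and cell-free blanks, keeping DMSO constant and ideally at 0.1% or less. Treat for 72 to 96 hours, or five to seven days for slow-acting compounds such as PARP inhibitors.

With carboplatin, and possibly other slow drugs, curves that overlap at 72 hours can hide resistance, probably because doomed cells still stain. Before calling sensitivity unchanged, compare 72 and 120 hours, adding lower doses, even if replicates are tight or another compound shows a shift. Report each result with its exposure time.

Fix in cold trichloroacetic acid at 10% final for an hour at 4°C, wash with water and dry. Stain with 0.4% SRB in 1% acetic acid for 30 minutes, rinse four times with 1% acetic acid, and dry again. Dissolve in 200 µL of 10 mM Tris base and read at 510 nm. Fit curves for three independent experiments and compare the paired log IC50s.

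Fix an extra plate on the day of dosing, too. Edited lines often grow more slowly, which can masquerade as resistance, and this baseline lets you calculate growth-corrected GR50 values. Look at the wells before fixing, because enlarged, arrested cells contain more protein and can make SRB underestimate an effect.

Crystal violet is a good substitute if you'd rather avoid trichloroacetic acid, while MTS or WST-8 suits loosely attached cells that would wash away. Colony formation is better for delayed death or lasting arrest, particularly after DNA damage, but is laborious enough that I'd save it for the two or three most interesting compounds. Before attributing a difference to the gene, confirm it in a second clone or a rescued line.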